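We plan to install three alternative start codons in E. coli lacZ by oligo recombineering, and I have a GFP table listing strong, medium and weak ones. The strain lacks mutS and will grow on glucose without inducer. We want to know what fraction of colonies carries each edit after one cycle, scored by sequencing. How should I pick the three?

Most people would ask whether mismatch repair will erase some edits, but without mutS that isn't a concern. More interesting is that your table describes a different gene. Values carried between contexts make the new one appear to behave like the old, and start codons can indeed change severalfold in strength, and in order, between genes. GFP's weak codon might be quite respectable on lacZ.

To spoil a result, though, that error must reach the thing being measured. You're counting DNA sequences, and an edit reads the same however well it is translated. Nor should translation affect which colonies grow, since lacZ is uninduced and unneeded on glucose.

Go ahead and take three from the table. Order oligos with matching arms, run your cycle, and report the edited fraction for each triplet.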